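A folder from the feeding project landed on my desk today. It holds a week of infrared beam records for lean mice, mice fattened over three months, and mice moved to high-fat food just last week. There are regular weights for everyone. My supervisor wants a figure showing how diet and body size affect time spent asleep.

My first instinct is to count every stretch of at least 40 seconds without a break as sleep. That is reasonable for healthy lean mice, but here it can erase the answer. Obese mice sleep roughly one to two extra hours daily by EEG, notably in the dark, and beam scoring can make the groups look alike. I would have guessed it exaggerated the gap. Perhaps wider bodies trip beams with smaller movements, though that is untested. Cutoffs of 20, 30 and 50 seconds fail too, so a stable null would prove nothing.

Today I can compare counts per mouse by light phase and in two-hour bins. The figure will say locomotor activity, and its legend will say that these data cannot establish whether sleep differs. This matters for the newly switched mice too, which may already sleep like obese animals while moving far more.

For sleep itself I need EEG/EMG. Telemetry with video tracking could supply movement as well, though scoring sleep from video would need separate validation. I'll check growth curves during recording, because tethers in beam cages with little bedding and no nesting material can block normal high-fat weight gain.

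Before we adopt any proxy, I'll run it simultaneously with EEG in each group and phase. Each mouse's bias is proxy sleep minus EEG sleep. Mean obese bias minus mean lean bias gives the error in that comparison, which must be small against the expected effect. Any cutoff I tune gets tested on different animals.

Given the recent switch, I'll regress each outcome on both current weight and percentage weight change. Wake time can follow both, while activity may follow weight alone.

The evidence here is narrow, resting on male C57BL/6J mice without paired recordings. I have no correction factor to borrow, and longer cutoffs or other sensors would need the same EEG check.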